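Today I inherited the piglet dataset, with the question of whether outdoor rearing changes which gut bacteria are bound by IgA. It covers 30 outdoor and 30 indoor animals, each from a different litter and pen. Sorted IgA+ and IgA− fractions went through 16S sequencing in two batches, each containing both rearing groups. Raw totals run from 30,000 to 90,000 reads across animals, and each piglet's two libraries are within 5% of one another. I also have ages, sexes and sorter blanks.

I need to decide whether rarefying is enough here. It can fall short when an animal's two fractions start at very different depths, because that difference may carry through into the IgA index. The remedy then is to add log2(IgA+ reads / IgA− reads) to the model.

The threefold spread catches my eye, but it lies between animals. Within each piglet the totals agree to 5%, which puts that log ratio within about 0.07 of zero throughout. There is essentially no imbalance, and I can follow the ordinary workflow.

1. I will inspect the sorter blanks for likely contaminants, paying attention to environmental taxa that look uncoated and vary by batch.

2. I will rarefy all libraries to the smallest total remaining after quality processing and convert the counts to proportions.

3. I will discard taxa missing from 75% or more of the samples in either batch.

4. After adding a pseudocount to the IgA+ proportion, pos, and the IgA− proportion, neg, I will work out index = −(log pos − log neg) / (log pos + log neg). Values above zero indicate enrichment among coated cells.

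5. For the overall picture, I will use PERMANOVA on Euclidean distances between the piglets' profiles, testing rearing after batch and shuffling labels only within batches.

6. For each taxon, I will fit index ~ rearing + batch + age + sex and apply the Benjamini–Hochberg correction.

7. Since the index is far from normally distributed, I will bootstrap the significant effects. I also want each to have the same sign in both batches.

8. The index depends on abundance too, so I will repeat those comparisons with log2(pos/neg), using half a read as the pseudocount, and see whether they rest on zeros.

My write-up will give the rearing effects and their intervals, with a sentence noting how closely the paired depths matched.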